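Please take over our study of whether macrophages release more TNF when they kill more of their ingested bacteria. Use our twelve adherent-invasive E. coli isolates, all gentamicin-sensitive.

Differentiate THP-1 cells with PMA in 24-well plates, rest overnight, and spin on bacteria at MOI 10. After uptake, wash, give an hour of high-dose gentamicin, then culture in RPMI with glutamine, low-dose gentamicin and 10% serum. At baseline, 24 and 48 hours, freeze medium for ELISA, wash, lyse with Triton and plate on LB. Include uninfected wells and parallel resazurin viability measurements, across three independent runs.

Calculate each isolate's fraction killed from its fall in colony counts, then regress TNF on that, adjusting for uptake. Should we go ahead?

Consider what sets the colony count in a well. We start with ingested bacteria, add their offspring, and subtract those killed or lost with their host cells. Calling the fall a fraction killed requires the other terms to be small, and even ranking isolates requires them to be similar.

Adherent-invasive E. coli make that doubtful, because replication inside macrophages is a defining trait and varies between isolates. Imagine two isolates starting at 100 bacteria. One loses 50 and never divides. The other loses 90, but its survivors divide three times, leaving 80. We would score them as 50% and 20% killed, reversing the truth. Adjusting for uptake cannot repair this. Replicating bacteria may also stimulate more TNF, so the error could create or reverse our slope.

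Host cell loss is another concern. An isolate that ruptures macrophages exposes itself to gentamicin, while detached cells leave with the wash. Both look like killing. Would any control notice bacteria leaving alive? Resazurin averages over the monolayer, so a few heavily infected cells could release many bacteria while the reading stays normal. Gentamicin then kills the escapees, and we credit the macrophages. Over 48 hours, modest differences in exit rate could reorder our isolates, and measuring replication would not reveal that.

I would not proceed as written. At several times, including both later harvests, we should wash parallel wells, give about two hours in antibiotic-free medium, and plate supernatant and lysate separately. Timed counts of each isolate in macrophage-free supernatant will show whether growth requires a shorter window. We can then relate TNF to net retention, acknowledging that it includes division, with the released fraction alongside. Where release is high, we cannot call a falling count killing.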